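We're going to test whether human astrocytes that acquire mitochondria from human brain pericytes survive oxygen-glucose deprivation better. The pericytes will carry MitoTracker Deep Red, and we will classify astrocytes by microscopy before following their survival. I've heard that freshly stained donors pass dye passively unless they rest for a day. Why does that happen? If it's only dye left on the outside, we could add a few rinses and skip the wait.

The reason is unsettled. Resting may release internal dye that rinses miss, or donors may simply dim, making leakage harder to see.

You can derive the choice without knowing which. Your positive group equals true recipients plus passively stained astrocytes, so a meaningful survival comparison requires the latter to be rare. A day's washout makes passive staining virtually absent in these cells, whereas extra rinses have no such support.

Keep the wait. Stain the pericytes the day before, wash them thoroughly, and hold them in dye-free medium for about 24 hours before co-culture.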